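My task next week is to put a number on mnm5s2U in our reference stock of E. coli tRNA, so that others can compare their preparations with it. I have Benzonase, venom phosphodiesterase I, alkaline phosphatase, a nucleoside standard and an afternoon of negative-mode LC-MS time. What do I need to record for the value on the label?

I need three ions, because my standard counts only what emerges free. These enzymes leave a few percent as dinucleotide, and some unknown amount ends up 154 Da above the nucleoside. So I'll trace 302.082, 608.107 and 456.1 (±0.2) through a full-scan run, checking the extras for correct isotopes, modified-base fragments and absence from my enzyme blank. Even a barely visible dinucleotide wouldn't prove I had everything. The label will carry the free amount, unadjusted and marked as a lower bound, until I've accounted for both other forms or shown them to be negligible.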